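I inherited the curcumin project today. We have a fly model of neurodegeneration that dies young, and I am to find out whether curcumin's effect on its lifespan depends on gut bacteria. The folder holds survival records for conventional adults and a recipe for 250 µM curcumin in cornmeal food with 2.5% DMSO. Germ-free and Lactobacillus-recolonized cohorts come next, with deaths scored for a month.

My instinct is to copy the recipe so that the records stay comparable. But only conventional flies have eaten it, and 2.5% DMSO alone can kill germ-free adults. I could miss a real rescue and conclude that curcumin needs bacteria. Plain-food vials would merely tell me that I had lost a month.

So I will start at 0.25% and redo the conventional flies to match. Dividing 250 µM by 0.0025 gives a 100 mM stock, at 250 µL per 100 mL. I need to see it dissolve completely before filtering. If it won't, I can disperse the curcumin directly in the food.

Can I trust 0.25%? That figure comes from just one strain, and ours is already frail. I will first follow germ-free males and females separately on our cornmeal, with and without vehicle, for the month.

I can't assume that Lactobacillus restores tolerance either, so all three cohorts get both controls. Any survival cost from the vehicle means less DMSO and a repeat. If there is none, I will compare how much curcumin adds over each cohort's own vehicle.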